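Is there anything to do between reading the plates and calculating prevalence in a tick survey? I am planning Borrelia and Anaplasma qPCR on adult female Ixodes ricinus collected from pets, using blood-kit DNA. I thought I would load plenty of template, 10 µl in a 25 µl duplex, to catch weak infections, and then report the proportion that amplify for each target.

A negative from one of these ticks can mean that the extract stopped the reaction. At your volume, even flat ticks from dogs and cats can mask thousands of target copies, so taking blanks at face value understates prevalence. Other extracts amplify perfectly well, which makes a few good curves poor reassurance.

Experience is mixed across labs, so check yours. Gather around 20 negatives representing your hosts and feeding stages. Make a master mix containing both targets, at a level near what you need to detect that still comes up consistently. Compare 10 µl and 2 µl of each extract with a spike-only reaction. Count lost and delayed signals for Borrelia and Anaplasma individually, because either can vanish alone.

Should everything amplify on time, carry on with occasional spiked checks. Should 2 µl still be inhibited, extra dilution or re-purification is the first thing to try, followed by another spike. Should 2 µl solve it, keep your 10 µl positives, which include weak infections, and repeat every extract lacking either target at 2 µl before working out prevalence.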